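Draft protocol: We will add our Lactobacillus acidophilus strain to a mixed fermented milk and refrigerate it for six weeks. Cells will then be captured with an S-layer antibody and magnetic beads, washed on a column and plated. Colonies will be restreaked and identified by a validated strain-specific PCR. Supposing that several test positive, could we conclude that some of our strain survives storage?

Comments: Recovery in a fraction can be poor evidence of identity, because things attached outside travel along. Phage left on a mammalian cell's surface gets counted as internal for that reason. Likewise, other bacteria can accompany L. acidophilus despite a specific antibody, and work needing a pure eluate calls for 0.25% trypsin-EDTA, for 15 minutes at 37 °C, between beads and column.

Such companions may well reach your plates. To mislead you, though, they would have to be scored as your strain, and they cannot supply its PCR marker. A positive restreaked colony establishes survival, so the conclusion holds and no digestion is needed.

1. Label the cells, wash, and bind the beads as usual.
2. Wash, load directly, rinse the column three times and elute.
3. Plate, restreak, and report survival if the PCR is positive.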